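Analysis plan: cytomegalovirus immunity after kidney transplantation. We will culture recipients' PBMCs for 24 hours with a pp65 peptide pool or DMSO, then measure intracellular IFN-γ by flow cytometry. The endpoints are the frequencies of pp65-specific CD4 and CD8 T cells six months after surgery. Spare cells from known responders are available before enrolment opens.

Day-long peptide stimulation can draw IFN-γ from bystander MAIT, γδ T and NK cells, a signal that DMSO subtraction leaves intact. Whether pp65 does this is unknown, so we will first stain a few known responders for TCRγδ, Vα7.2 and CD161 at 24 hours. Within CD3+ cells, we will calculate DMSO-subtracted CD4 and CD8 responses with and without removing TCRγδ+ cells and Vα7.2+ CD161-high cells. If the results agree, the protocol will stand. If they differ materially, we will apply both exclusions to every recipient's samples.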